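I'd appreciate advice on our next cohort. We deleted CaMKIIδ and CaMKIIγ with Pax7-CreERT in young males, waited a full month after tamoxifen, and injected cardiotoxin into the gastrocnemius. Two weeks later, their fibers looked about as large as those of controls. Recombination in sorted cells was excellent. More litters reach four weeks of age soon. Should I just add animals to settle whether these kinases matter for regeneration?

Change the design before adding animals, because your mutants probably began repair with CaMKII still present. It can survive at least three months in nondividing satellite cells, and PCR cannot reveal that. This rests on preliminary evidence, which you can test by blotting cells freshly sorted after your usual wait.

Put the new litters, including Cre-only controls, on six consecutive days of tamoxifen and then weekly doses through week 8. Injure them at that point and leave them for eight weeks. That round of growth should thin out the old protein and supply the fibers with knockout nuclei.

Next, use a spare cohort to confirm by western blot that myoblasts from the healed muscle lack CaMKII. If they do not, investigate incomplete recombination and fibroblast contamination before going further. Record fiber size and Pax7-positive cell numbers at this stage too.

Once the blot is clear, injure the same gastrocnemius again and measure entire sections on day 14. Begin with six to eight mice per genotype, and expect fibers only about an eighth smaller. Such a deficit could originate in growing myotubes, so it would not demonstrate failed self-renewal.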